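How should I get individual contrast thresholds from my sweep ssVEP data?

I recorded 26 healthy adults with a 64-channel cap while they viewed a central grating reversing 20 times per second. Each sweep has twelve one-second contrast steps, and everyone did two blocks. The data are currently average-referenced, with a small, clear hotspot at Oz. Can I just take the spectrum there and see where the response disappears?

Try a local reference first. Your present one keeps most of the background that posterior electrodes share, and can add distant muscle activity. With such a focal response, subtracting nearby electrodes works as a Laplacian and can cost less signal than noise, so z rises while amplitude drops.

1. Repair bad channels, then subtract (Oz + O1 + O2 + POz + Iz)/5 from all channels.
2. Average trials in the time domain for each step and take Fourier amplitudes.
3. Subtract the mean of the 13–18 and 22–27 Hz bins from the 20 Hz amplitude, and divide by their standard deviation.
4. Pick each person's electrode with the highest mean z across the six strongest steps. Never average the five reference channels, which now cancel exactly.
5. Scanning toward low contrast, take the last nonsignificant step where at least three of the preceding four exceed 2.33.

Evidence for the benefit is modest and within-session only. Rerun with your original reference and compare z, failed estimates and ICC(3,1), bootstrapping participants for intervals on the differences.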